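A model supplied with the wrong structure distorts its remaining estimates to compensate. In force microscopy of arteries, a model that presupposes a sugary surface layer interprets bare sites as stiff cells under a short layer. Averaging across sites preserves the error, making the layer too thin and the cells too stiff.

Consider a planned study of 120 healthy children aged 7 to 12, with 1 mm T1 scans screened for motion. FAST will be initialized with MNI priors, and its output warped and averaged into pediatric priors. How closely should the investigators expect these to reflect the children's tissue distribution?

Every segmentation begins from the same imported anatomy, so the errors may share a direction. The MNI maps stand where the presupposed layer stood, and tissue fractions replace thickness and stiffness. Expect tidy averages that may partly reflect the atlas. In adults the error appears to favor white matter over gray; in children, such a shift could be misread as advanced maturation.

In healthy adults, MNI priors bias FAST even when confined to initialization, and averaging retains part of the bias. In children, both problem and remedy need checking. Segment without priors, warp and average within narrow age bands, and apply the resulting priors at initialization and final classification (`-A`, `-a`, `-P`). Then compare this route, MNI seeding and prior-free segmentation against held-out manual labels, using Dice overlap and signed volume differences for each tissue.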